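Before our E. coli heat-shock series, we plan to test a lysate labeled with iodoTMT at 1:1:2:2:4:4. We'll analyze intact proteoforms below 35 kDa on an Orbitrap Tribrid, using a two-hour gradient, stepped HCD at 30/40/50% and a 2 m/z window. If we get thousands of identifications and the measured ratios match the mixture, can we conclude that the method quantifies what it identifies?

Your test scores only the measurements that succeed, and they come from a scan shared between two tasks. Where one task is more demanding than the other, its failures leave blanks, and blanks never appear on an accuracy plot. Your identifications would show that the backbone breaks, and your ratios that reporters are trustworthy when present. You could pass both checks and approve a method that leaves most proteoforms unmeasured.

That is what to expect here, because intact proteoforms release iodoTMT reporters poorly at sequencing energies. Your stepped scan may return six channels for only a quarter of the identifications that contain cysteine, so calculate that fraction alongside the ratios. For the series, give each precursor a 25% CID scan for identification and an 80% HCD scan for quantification. You'll identify roughly 30% fewer proteoforms and quantify about twice as many, which is still only around 60% of those with cysteine.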